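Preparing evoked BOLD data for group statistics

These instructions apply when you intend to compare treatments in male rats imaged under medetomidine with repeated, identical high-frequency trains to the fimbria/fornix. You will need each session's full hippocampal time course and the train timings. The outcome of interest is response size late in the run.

1. Overlay baseline-normalized traces from the stimulated dorsal hippocampus. Averaging hides this preparation's two first-response patterns, brief and prolonged.
2. Classify every session by recovery before train two, staying blind to treatment so expectations cannot intrude.
3. Report counts per group. Prolonged sessions have larger late responses, so imbalance can imitate treatment.
4. Compare the classes' late responses in controls, because close agreement permits pooling.
5. If they differ or numbers are inadequate, compare treatments within one class. Selection risks its own bias, so always include the pooled result.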